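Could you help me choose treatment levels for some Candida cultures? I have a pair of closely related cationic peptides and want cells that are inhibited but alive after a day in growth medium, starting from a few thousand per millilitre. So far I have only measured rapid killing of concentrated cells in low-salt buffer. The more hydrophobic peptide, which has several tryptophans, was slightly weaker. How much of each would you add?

The usual move is to raise both doses about tenfold for salt, but that could abolish growth with your hydrophobic peptide. If it tolerates salt, fewer cells, longer exposure and an easier endpoint may let it inhibit at its buffer killing concentration. Its partner might need some thirty times its own.

Check which peptide still kills in phosphate-buffered saline, since composition is only a clue. Then titrate each in twofold steps from about 0.4 to 100 μM, using your intended medium, inoculum and duration. Find the concentration that lowers XTT reduction by 90%, and start at one quarter to one half of it.

Without a pilot, try one quarter to one half of the buffer killing concentration for a tolerant peptide, and 8 to 15 times it for a sensitive one. These guesses rest on little evidence and do not cover dense cultures, biofilms or plasma.

Keep a dilution plate alongside, and harvest only if growth is substantial but reduced and most membranes are intact.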